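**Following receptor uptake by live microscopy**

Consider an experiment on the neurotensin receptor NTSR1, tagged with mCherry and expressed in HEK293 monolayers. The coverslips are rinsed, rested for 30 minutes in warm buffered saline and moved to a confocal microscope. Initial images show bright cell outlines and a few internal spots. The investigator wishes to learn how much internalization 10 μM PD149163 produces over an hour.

The standard procedure is sufficient. Record a starting stack, add the agonist and image at 15-minute intervals, comparing each cell's puncta with its initial count and with vehicle controls.

Acute brain slices call for more care, because cutting probably liberates stored neurotensin, which drives receptors inward prematurely. They are therefore held in a reversible antagonist until imaging. A rinsed HEK293 monolayer has no peptide-containing nerve terminals and is never sliced, so antagonist pretreatment offers no benefit here. The few initial spots are consistent with normal receptor synthesis and turnover.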